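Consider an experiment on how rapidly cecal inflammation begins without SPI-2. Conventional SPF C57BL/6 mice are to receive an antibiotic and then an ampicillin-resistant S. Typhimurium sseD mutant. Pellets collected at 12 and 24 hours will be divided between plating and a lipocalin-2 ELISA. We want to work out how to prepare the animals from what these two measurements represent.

Plate counts reflect luminal growth, which either streptomycin or ampicillin permits by removing competitors. Lipocalin-2 reflects the host's response, which requires SPI-1 to be expressed and invasion to follow. The surviving microbiota influences that response, so streptomycin can produce high counts with scarcely any day-one colitis. Ampicillin leaves a different community and can give roughly 100-fold more lipocalin-2.

Therefore, gavage 20 mg ampicillin sodium salt in 50 µL sterile water, then give 5 × 10^7 CFU orally after 24 hours. Evidence is limited, so confirm locally with histology and day-one lipocalin-2 well beyond 200 ng/g.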